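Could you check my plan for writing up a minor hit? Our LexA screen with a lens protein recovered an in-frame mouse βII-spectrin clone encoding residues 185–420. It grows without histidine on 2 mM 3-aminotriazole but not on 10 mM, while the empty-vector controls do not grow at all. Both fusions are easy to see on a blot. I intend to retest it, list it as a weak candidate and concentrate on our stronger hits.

Your reading is reasonable, and I would go ahead.

A faint signal from this end of β-spectrin can be misleading when the prey includes the first helix of the second calponin-homology domain. That helix, roughly residues 169–184 in your protein, can suppress binding even after the first domain has been removed. Your clone starts at 185, so it already lacks both. It also keeps the linker and first repeat. There is no reason to redesign it to relieve that inhibition.

Retransform the purified plasmid into fresh yeast with your bait, an unrelated bait and empty vector. Spot equal amounts of several transformants on 0, 1, 2, 5 and 10 mM 3-aminotriazole, with one of your stronger hits alongside. If the unrelated bait gives similar growth, set the clone aside as nonspecific.

If the original pattern holds, report a weak two-hybrid interaction and give the fragment's coordinates. Avoid translating that into an affinity or a role in the lens, since each needs its own experiment. Then move on to the stronger candidates.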